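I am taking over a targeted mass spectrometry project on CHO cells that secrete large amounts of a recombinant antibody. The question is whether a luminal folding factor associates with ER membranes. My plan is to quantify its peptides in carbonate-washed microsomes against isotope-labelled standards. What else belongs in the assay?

I need evidence of emptying. Carbonate leaves some luminal casein in rat mammary organelles, and antibody might linger similarly. I'll compare washed pellets with unextracted microsomes for calnexin, protein disulfide isomerase and antibody. If calnexin alone persists, carbonate stays. Failing that, I'll try 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. That mammary recipe may not transfer, so I'll demand the same clearance, plus flotation of my factor. All three markers go on my peptide list.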